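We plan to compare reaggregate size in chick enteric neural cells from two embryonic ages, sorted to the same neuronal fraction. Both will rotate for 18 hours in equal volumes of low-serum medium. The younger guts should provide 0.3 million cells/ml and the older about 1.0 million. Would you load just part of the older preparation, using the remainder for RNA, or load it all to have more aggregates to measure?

Older gut might be expected to contribute a greater share of neurons, but your sort takes care of that. What remains is that yield would set the starting concentration. Among clusters that merge reluctantly, a more concentrated start can spread the available material over so many centres that none reaches full size.

This may be what happens in quail enteric cells, whose aggregates develop a poorly adhesive surface, although the explanation is untested. If chick behaves likewise, loading everything would shrink the older group's aggregates and suggest that cohesion weakens with age.

In quail, self-limited aggregates keep a similar diameter from about 0.17 to 0.5 million cells/ml, but become smaller above that, and should be disproportionately numerous. For chick this is only a suspicion, but it is cheap to avoid. Load part of the older preparation, bringing both ages to 0.3 million cells/ml after recovery from sorting. Before taking the remainder for RNA, reserve enough, on a separate run if necessary, to compare older cells at 0.3 and 1.0 million. That should show whether density alone changes their size.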